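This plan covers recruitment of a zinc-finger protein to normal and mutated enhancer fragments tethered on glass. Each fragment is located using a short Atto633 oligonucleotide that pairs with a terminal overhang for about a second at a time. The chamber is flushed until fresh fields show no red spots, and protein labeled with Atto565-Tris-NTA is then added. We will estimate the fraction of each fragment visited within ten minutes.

Spots at mapped positions arise from DNA binding and chance surface landings. A mapping dye that stays attached, even bleached, might also attract the protein's label, which would justify cutting it off. Our dye leaves with the transient probe before protein arrives, so standard scoring suffices.

We will correct drift and measure the visited fraction at DNA positions, f, and at DNA-free positions, b, using the same radius and time window. For each enhancer, we will report (f − b)/(1 − b) with a bootstrap confidence interval.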